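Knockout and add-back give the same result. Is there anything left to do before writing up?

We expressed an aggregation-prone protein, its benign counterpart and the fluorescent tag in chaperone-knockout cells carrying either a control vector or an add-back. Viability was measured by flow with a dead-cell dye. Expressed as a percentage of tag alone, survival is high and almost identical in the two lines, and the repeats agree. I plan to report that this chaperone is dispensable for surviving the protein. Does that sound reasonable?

Best answer: Expressing survival as a percentage of tag alone is standard, but it erases any death the tag also causes. Chaperone-deficient cells can struggle with overexpression of almost any protein. If the tag killed half your knockout cells and spared the add-back, matching percentages would conceal a twofold survival difference. Using the benign protein as the reference has the same weakness.

Look at your denominators before writing anything, then do the following.

1. Run all three constructs again with a reagent-only, DNA-free condition in both lines. Use the very same vector-carrying cells, since a GFP-expressing control vector can change what they tolerate. Wild-type and untransduced knockout cells will help reveal that.

2. Include a reading at 48 hours. Score dye exclusion in tag-positive cells, leaving out the fluorescence requirement for DNA-free samples. Check that applying one gating scheme to everything tells the same story.

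3. Look over the uncorrected DNA-free viabilities in case the reagent affects the lines differently.

4. Divide each construct's live fraction by the DNA-free live fraction from the same line. Above all, do this for the tag and the benign protein.

5. Keep your present normalisation if the tag comes out at about one in every line. Otherwise, make the DNA-free comparison your main figure, with both controls alongside.

6. Connect the two analyses: your current ratio × (tag / DNA-free) = overall relative survival. This shows which component, if either, the add-back changes.

If the controls harm the knockout and the add-back relieves this, the chaperone probably protects against the general burden of expression. Calling the toxicity mutation-specific would still require the aggregation-prone form to be worse than its counterpart. If the lines match on every construct against the DNA-free baseline, your negative result is much stronger.

Either outcome is possible. Selective control toxicity has not been established across many genes or cell types, which is why you need your own measurement.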